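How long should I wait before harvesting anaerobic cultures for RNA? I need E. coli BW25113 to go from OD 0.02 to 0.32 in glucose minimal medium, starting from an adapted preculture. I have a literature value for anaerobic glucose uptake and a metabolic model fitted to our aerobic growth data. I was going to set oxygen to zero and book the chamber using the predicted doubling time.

Replace the model's ATP maintenance first, or you will probably harvest late. The aerobic fit absorbs errors in respiratory yield and totals roughly 70 mmol/gDW/h at fast growth. Fermenting E. coli needs only about 20, almost regardless of growth rate, so the inherited charge makes simulated cells too slow.

Start with the growth-associated term near zero and the non-growth-associated term at 20. Your four doublings take 4 × ln(2)/μ, where μ is the predicted growth rate. Vary both terms to get a booking window. Not every lab finds this pattern, so confirm with a pilot growth curve.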